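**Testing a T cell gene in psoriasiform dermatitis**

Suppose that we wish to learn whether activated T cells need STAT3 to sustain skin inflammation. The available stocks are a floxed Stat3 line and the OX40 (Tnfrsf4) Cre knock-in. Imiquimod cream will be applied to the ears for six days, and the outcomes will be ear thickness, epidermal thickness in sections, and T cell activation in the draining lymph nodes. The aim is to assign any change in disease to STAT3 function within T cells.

The customary experiment compares Cre-positive flox/flox mice with their littermates, but it cannot identify the responsible cell. OX40-Cre also recombines extensively in healthy epidermis and hair follicles. The intact animal must therefore be treated as a combined T cell and keratinocyte knockout. Even altered T cell activation may be secondary to altered skin. The essential remedy is to place mutant immune cells in a host with normal epidermis.

1. Pass a single Cre copy through mothers, since the male germline often recombines, and include a Rosa26 reporter.
2. Inspect the reporter in ear sections from untreated mice. OX40 staining can miss recombined skin.
3. Measure Stat3 deletion in sorted keratinocytes and T cells, because floxed alleles vary in sensitivity.
4. Transplant Cre-positive flox/flox marrow, or Cre-positive marrow with wild-type Stat3, into irradiated, congenically marked, Cre-negative hosts. Wait eight to twelve weeks and confirm chimerism before applying imiquimod.
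5. Choose Rag-deficient hosts if residual host T cells could conceal the effect. To rule out other marrow-derived cells, transfer purified T cells, using large numbers to limit lymphopenia-driven activation.
6. Put wild-type marrow into mutant and control hosts to test the epidermal contribution.

A T cell effect should track the donor's genotype, whereas an effect that tracks the host implicates the skin.

Ear punches from Cre-positive flox/flox mice should give a substantial deleted band from epidermis, a floxed band from dermis and cartilage, and no wild-type band. Keep these animals, and look for inherited deletion in sorted B cells and Cre-negative littermates.

That band pattern is an inference, and the underlying evidence is limited to reporter imaging and one floxed gene in one line. Intact mice may suffice if the allele remains unrecombined in keratinocytes, or if its loss there demonstrably leaves the outcomes unchanged.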